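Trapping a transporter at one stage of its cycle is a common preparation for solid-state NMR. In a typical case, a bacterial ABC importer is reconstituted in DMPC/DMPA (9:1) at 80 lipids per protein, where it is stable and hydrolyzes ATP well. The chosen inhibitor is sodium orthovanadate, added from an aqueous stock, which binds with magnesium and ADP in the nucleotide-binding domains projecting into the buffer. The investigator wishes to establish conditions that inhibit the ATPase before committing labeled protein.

An ordinary concentration series in the existing liposomes is appropriate. Lipid choice can conceal inhibition when a hydrophobic compound has to pass through the bilayer to its pocket. Short, saturated lipids may then raise the necessary dose many times over, possibly because the compound penetrates them poorly, and a parallel titration in native-like lipids is warranted. Vanadate, however, reaches its site directly from water. There is no membrane entry step to hinder, so that concern gives no reason to replace the DMPC/DMPA.

Begin by preparing an orthovanadate stock at pH 10 and boiling it until colorless, which breaks down decavanadate. Check that dilution into the assay buffer leaves the pH unchanged.

Next, distribute equal amounts of proteoliposomes among tubes containing vanadate from about 1 micromolar to 3 millimolar. Include a vanadate-free control and protein-free blanks. Supply magnesium and ATP, because trapping requires hydrolysis to leave ADP in the site, and preincubate all tubes for the same time at a temperature at which the enzyme turns over.

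Then measure phosphate release over an interval in which it is linear. Subtract the matching blanks and calculate fractional inhibition as 1 − v/v0, where v is the treated rate and v0 is the control rate. Plot this against vanadate concentration and choose a concentration on the plateau.

Finally, treat the labeled sample under those conditions, making sure that both vanadate and nucleotide remain in excess over the more concentrated protein. If some nucleotide-binding domains face the vesicle interior, use freeze-thaw cycles that the protein tolerates to bring the reagents into that water as well. Confirm inhibition on an aliquot, and compare the spectrum with an identically handled, untrapped reference in the same lipids. The mixture selected for stability can serve throughout.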